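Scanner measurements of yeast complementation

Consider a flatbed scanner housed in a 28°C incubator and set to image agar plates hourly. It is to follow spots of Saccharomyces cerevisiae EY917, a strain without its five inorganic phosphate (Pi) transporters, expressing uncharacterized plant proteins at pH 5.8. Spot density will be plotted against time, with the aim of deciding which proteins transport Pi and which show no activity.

Frequent imaging cannot reveal an advantage that the medium does not allow. Conventional plates supply only Pi, because glycerol-3-phosphate (G3P) lets cells escape the selection. However, a strain that fails on those plates can outgrow its vector control on Pi supplemented with 1 mM G3P. Knowledge of this contrast extends no further than the eucalyptus protein EgPT8 and unaided inspection of plates, though that protein does increase liquid growth and cell phosphorus when given both sources. Basal growth on G3P may expose weak Pi transport, or the protein may improve G3P uptake or use.

Each scan should therefore cover a set of three plates, containing Pi, Pi with 1 mM G3P, and 1 mM G3P without Pi. Every plate carries an empty-vector strain and an established transporter.

Prepare the inoculum in selective medium with 1 mM G3P. At an OD600 of 1, transfer the cells to phosphate-free medium for 4 hours, then bring them to an OD600 of 0.5 and spot a tenfold series. Compare images of equal age, such as three and six days. A valid Pi-only plate shows growth of the established transporter and none of the vector strain.

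Verify differences in broth containing both sources at 1 mM. Record growth over about 28 hours, and determine total phosphorus in washed cells harvested at an OD600 of 1. Each measurement must distinguish the two controls. Neither traces phosphorus to its source, and broth may rank strains differently from agar.

Rescue on Pi alone is read in the normal way. For the remaining strains, an advantage that is undiminished on G3P alone is entered as a growth effect of undetermined substrate. Absence of any advantage, with valid controls, is entered as no detectable activity. Where added Pi creates or enlarges the advantage, classify the protein as a possible weak Pi transporter and proceed to tracer uptake.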